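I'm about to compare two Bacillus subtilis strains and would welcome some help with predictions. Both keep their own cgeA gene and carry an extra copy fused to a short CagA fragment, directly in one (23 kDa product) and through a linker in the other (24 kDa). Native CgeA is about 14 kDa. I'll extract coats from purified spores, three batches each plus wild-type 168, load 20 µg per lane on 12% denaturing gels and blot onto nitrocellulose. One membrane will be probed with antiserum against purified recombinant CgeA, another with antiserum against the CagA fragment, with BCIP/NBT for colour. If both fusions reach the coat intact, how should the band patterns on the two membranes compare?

The purple colour marks wherever antibody binds, so I need to ask which proteins carry each set of epitopes. Native CgeA carries only CgeA epitopes, whereas each intact fusion carries both.

Could the anti-CgeA serum recognise another coat protein? It could, but to mislead me that protein would have to run near 23–24 kDa, and it would also appear in wild-type 168. It would not shift with the linker or explain a strain-specific anti-CagA band. If the fusions were absent, all three strains would simply look alike on each membrane.

I also wonder about cross-linking, which can leave coat proteins unextracted or running high. That might weaken the monomers or add upper bands, but is unlikely to erase them at this loading.

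So I expect anti-CgeA to show the roughly 14 kDa native band in all three strains, plus a band near 23 kDa in the direct fusion and 24 kDa in the linker fusion. Anti-CagA should show only those matching fusion bands, with no 14 kDa band and nothing specific in wild type. The 1 kDa shift may be barely resolved, and native CgeA will run near the dye front. I would compare positions between membranes, since intensities depend on the antiserum.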